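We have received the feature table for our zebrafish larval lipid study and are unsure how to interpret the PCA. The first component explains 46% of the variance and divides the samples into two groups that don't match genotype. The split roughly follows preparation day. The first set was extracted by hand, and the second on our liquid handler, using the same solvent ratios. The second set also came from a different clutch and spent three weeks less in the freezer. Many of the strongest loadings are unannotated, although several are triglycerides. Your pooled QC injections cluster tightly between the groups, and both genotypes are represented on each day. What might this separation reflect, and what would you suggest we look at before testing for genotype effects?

This is most likely a preparation batch effect, with clutch differences also plausible because larval triglycerides depend on yolk reserves. Tight QCs argue against instrument drift, and three weeks at −80 °C should matter little. Extraction and clutch are confounded, but genotype remains testable.

1. Check each day's blanks for the unannotated features, and remove background before renormalizing. If your handler pierces silicone-backed septa and vortexes with MTBE, look for leached siloxanes 74.019 apart, which only blanks taken through those steps will reveal.
2. Compare internal standards added before extraction. Shifts suggest recovery differences or suppression, which class-matched normalization should reduce.
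3. If the standards agree but triglycerides differ, check larval stage, numbers and homogenization.

Then model log abundances with genotype and preparation day, control the false discovery rate, and check that effects agree across days. If they disagree, add another clutch. Extracting one pooled homogenate both ways would isolate the method's contribution.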